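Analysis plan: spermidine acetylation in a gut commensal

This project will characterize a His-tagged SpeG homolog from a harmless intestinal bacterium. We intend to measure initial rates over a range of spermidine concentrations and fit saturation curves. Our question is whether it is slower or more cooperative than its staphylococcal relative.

A difference between protocols could pass for a difference between species. The S. aureus enzyme gains over a thousandfold in apparent efficiency, and loses some cooperativity, when a warm, enzyme-last assay is replaced by polyamine pre-incubation with detergent, cooling, less enzyme and more acetyl-CoA. The decisive change is unknown, and the effect is not established for our homolog or for tagged protein, so we will test it.

We will split the preparation before freezing, storing half with 4 mM spermidine and half without. Both will be assayed using buffer with 0.01% Triton X-100, at 22 °C, initially at 2.5 nM monomer. Final spermidine will be matched, including carryover, and acetyl-CoA will be added last to 1 mM. Tag-cleaved staphylococcal enzyme will run alongside under the complete protocol.

After confirming linear product formation, we will compare Hill and Michaelis–Menten fits for each half. Pre-incubation will be credited or dropped only on that evidence. We will compare species under matched conditions only, reporting those conditions, tag status and addition order.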